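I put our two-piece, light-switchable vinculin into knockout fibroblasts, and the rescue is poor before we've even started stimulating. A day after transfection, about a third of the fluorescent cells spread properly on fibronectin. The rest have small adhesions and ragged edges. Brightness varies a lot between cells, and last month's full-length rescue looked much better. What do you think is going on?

My best bet is unequal expression of the two halves. Full-length vinculin needs only one plasmid, whereas yours needs both pieces in a suitable ratio. Unpaired halves cannot link talin to actin and may compete with those that can.

1. Check the ratio first. Image both tags, or stain for an untagged half, and plot spread area against each intensity and their ratio in about 100 cells. If rescued cells cluster, try plasmid ratios of 1:3, 1:1 and 3:1. The lasting fix is a single bicistronic vector and a stable line sorted for modest expression.

2. If light separates your halves, you may already be switching them. Compare your usual handling with a dish kept in foil and fixed under red light. If that rescues better, filter the transmitted light and avoid GFP excitation while searching.

3. The assembled protein may be weak or degraded. Suspect this if even balanced, dark-kept cells spread poorly. Blot for both pieces, then revisit the linkers, tag positions or dimerizer affinity. Some dimers pull apart under tension, so consider AsLOV2-Zdk2 if you aren't already using it. It holds about 10 pN for minutes in the dark and separates in blue light.

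Run full-length vinculin alongside to catch changes in the cells or coating since last month, and include each half alone. Replate everything on 10 µg/ml fibronectin and score two to four hours later, so that spreading time is equal. Meanwhile, stimulate only cells within a predefined expression window.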